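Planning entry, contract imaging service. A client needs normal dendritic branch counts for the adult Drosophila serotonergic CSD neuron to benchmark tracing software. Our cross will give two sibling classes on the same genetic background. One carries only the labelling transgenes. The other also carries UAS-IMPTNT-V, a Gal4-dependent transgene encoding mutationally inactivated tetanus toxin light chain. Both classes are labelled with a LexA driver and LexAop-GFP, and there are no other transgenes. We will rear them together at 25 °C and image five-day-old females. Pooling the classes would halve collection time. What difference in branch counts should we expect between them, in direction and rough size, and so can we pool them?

The two classes differ by one transgene, so the place to begin is whether that transgene does anything in these flies. A UAS construct needs Gal4 to switch it on. The labelling system here uses LexA, which recognises LexAop sequences and does not bind UAS. With no Gal4 in either class, the CSD neuron will make GFP, while the toxin construct stays essentially silent.

UAS constructs can leak a little without a driver, so we should follow that possibility one step further. Active tetanus toxin light chain cleaves synaptobrevin, and even small amounts could matter. This version has been mutated to remove that activity. A supposedly inactive protein can still have side effects when strongly expressed, but here we would have, at most, traces of a disabled enzyme. That is an unlikely way to reshape a dendritic tree.

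A transgene is also a piece of DNA inserted somewhere, usually with an eye colour marker. The insertion could disrupt a nearby gene, but these siblings carry just one copy alongside an intact chromosome, and nothing suggests a dominant effect. The usual marker, mini-white, deserves a moment because white has links to serotonin handling. However, the labelling transgenes ordinarily supply it to both classes already, so an extra copy is a weak reason to expect different branching.

Finally, consider whether we might count differently even if the neurons are alike. Both classes use the same driver and reporter, and UAS sites do not compete for LexA, so fine branches should be equally visible. Background, sex, age and rearing conditions are matched as well.

Expect essentially no difference in branch counts, in either direction, with any gap between the class averages small beside ordinary variation among flies. We can be quite confident of this, so pool the two classes and collect as planned.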